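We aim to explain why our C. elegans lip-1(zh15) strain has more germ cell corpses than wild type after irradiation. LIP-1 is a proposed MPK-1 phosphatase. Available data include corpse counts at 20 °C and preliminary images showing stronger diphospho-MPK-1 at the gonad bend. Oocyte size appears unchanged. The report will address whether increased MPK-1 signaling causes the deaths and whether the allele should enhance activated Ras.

Genetic interactions will decide each question separately. A bright loop cannot establish increased output: rskn-1 loss produces one while suppressing activated Ras and enhancing weak mpk-1. Nor can we assume a direction for zh15, because labs disagree for unexplained reasons.

We will combine lip-1 with weak mpk-1 and, separately, activated let-60, comparing all singles, doubles and wild type at 20 and 25 °C. Suppression of the extra corpses by weak mpk-1 will support MPK-1-dependent death. For oocyte growth, increased signaling should relieve the large mpk-1 oocytes and worsen the small let-60 oocytes. The reverse will indicate reduced output.

Gonads will be prelabeled by genotype with different marker antibodies, pooled for staining, and imaged on one slide at wild-type exposure. We will score early pachytene, midpachytene, loop and proximal oocytes individually. Early pachytene matters most for the Ras prediction, since premature activation there is linked to small oocytes.

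HTP-1 phosphorylation and pachytene nuclei lingering past the loop will provide supporting checks. Every conclusion will name its region, output and temperature.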